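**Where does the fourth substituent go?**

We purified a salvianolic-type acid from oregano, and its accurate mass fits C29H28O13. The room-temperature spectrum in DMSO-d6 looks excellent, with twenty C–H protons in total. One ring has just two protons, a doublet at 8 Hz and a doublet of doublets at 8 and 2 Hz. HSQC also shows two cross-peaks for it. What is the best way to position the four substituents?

**Best answer**

Add a few microlitres of D2O to that tube, rerun the proton spectrum and recount before placing anything. Watch for new peaks, however broad, as the OH signals disappear.

Your twenty is a minimum. In these compounds, aromatic and oxymethine signals can flatten into the baseline while the others look perfect, and their HSQC peaks can go with them. Your unpartnered 2 Hz splitting points to a meta proton, so the ring probably has only three substituents.

Work out missing H = 28 − observed C–H − exchangeable H, without assuming that every leftover hydrogen is OH. If carbons or correlations are still absent, collect HSQC and HMBC at around 328 K and read the carbon shifts off the cross-peaks. For persistent broadening, try methanol-d4 or acetone-d6. Then assign the ring and connect it by HMBC, or by NOESY across a silent ether linkage.

These conditions have been tried on few compounds, so judge success by whether your formula balances and every coupling finds its partner.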